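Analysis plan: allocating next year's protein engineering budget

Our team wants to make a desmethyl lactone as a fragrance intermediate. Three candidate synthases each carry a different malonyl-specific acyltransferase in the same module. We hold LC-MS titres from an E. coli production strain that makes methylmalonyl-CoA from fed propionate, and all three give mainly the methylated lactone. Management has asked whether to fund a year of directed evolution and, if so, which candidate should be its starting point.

The natural first move is to take the best current ratio and budget for evolving away the remaining gap. That could spend a year on a substrate shortage. Approximately, desmethyl/methyl equals module selectivity multiplied by [malonyl-CoA]/[methylmalonyl-CoA]. Our feed enlarges the denominator, while regulation and fatty acid synthesis keep the numerator small. Correcting supply can improve the ratio upwards of a hundredfold, so funding will wait for the following work.

First, we will equip the strain to import and activate malonate by placing Rhizobium trifolii matC and matB at a neutral chromosomal site under lacUV5. We will avoid MadLM and MdcF, importers that can be toxic when induced. Native malonyl-CoA synthesis will remain intact, since blocking it through biotin starvation would also disable propionyl-CoA carboxylase.

Second, each candidate will be grown in the old and new strains in rich defined medium. At OD600 0.6, we will cool to 18 °C and add 0.1 mM IPTG plus the 20 mM propionate that the other modules need. Half the cultures of each strain will get 20 mM neutralized sodium malonate, and all will incubate for six days.

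Third, we will tabulate both lactone titres and their molar ratio by strain and feed, looking for an absolute desmethyl gain that requires matBC and malonate together.

Fourth, we will vary malonate with propionate held constant, weighing titre against slower growth.

Fifth, wherever the ratio stays flat, we will measure malonyl-CoA by LC-MS to confirm that the pool grew. Evidence across domains is sparse, so no candidate's response will be assumed.

Finally, we will allocate money using the supplemented results. If a candidate meets our purity target, evolution for selectivity is unnecessary, although titres may remain around a milligram per litre and need their own budget. If all fall short despite increased malonyl-CoA, we will recommend protein engineering on the best supplemented performer, including checks of folding and ketosynthase gatekeeping.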